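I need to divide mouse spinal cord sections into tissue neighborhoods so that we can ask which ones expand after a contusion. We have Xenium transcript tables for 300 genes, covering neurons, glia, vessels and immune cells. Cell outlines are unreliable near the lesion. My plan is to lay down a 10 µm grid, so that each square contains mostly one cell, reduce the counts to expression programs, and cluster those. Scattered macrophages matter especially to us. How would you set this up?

Your neighborhoods will depend heavily on the grid, so settle that first. With 300 genes, 10 µm squares may hold too few transcripts for a cell type's markers to vary together. The programs can then describe individual genes, and clustering suffers. Use independent component analysis (ICA), which separates overlapping sources and can recover scattered cells from mixed bins. Take 40 µm as your provisional width.

1. Build grids at 10, 20, 30, 40, 60 and 90 µm, removing bins with fewer than five transcripts.
2. Normalize each with sctransform, retain every gene, and run FastICA with about 100 components. Extras can be merged, but too few leave signals combined.
3. Orient each component so its most extreme weight is positive, and retain those with kurtosis above 3.
4. For each component, calculate z = (loading − mean loading) / standard deviation of loadings. Count genes with |z| ≥ 3 as contributors.
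5. Plot the fractions of components with exactly one contributor and with at most three against width. Pick a width comfortably above their sharp rise that still resolves the lesion border.
6. Annotate components from their genes and maps, confirming that macrophages appear with several coherent markers. Merge duplicates, and remove artifacts, uninterpretable signals and those limited to a few bins.
7. Cluster bins on the remaining components, then compare neighborhood areas across animals.

Do not choose the width by kurtosis, reproducibility or purity. Kurtosis climbs as bins shrink, one abundant gene can form a stable component, and almost empty bins look pure.

The 40 µm starting point rests on limited evidence, so let your own plots decide. Read macrophage distribution from its component weights, since a cluster may combine several cell types. Questions about individual macrophages will still need segmentation.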